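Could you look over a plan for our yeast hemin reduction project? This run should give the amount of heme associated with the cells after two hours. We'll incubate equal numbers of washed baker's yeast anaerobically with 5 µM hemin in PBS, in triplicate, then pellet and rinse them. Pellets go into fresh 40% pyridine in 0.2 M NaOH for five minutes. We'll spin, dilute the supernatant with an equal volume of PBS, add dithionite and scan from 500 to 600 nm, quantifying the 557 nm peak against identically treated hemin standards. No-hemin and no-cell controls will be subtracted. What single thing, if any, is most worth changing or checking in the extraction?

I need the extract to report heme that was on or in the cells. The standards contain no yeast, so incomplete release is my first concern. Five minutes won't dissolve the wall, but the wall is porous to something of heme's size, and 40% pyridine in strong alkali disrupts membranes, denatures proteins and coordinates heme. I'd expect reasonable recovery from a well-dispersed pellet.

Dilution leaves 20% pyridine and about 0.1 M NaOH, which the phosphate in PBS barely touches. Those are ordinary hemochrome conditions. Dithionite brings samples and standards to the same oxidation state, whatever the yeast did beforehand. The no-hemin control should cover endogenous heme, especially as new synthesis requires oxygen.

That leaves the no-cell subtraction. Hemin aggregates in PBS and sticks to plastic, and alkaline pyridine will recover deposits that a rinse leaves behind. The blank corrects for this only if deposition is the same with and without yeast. The match needn't be perfect to be useful, though. The tubes, hemin concentration, time and rinse are the same, and nothing described suggests that deposits will rival the heme on a whole yeast pellet. The no-cell reading will show the size of that background in the run itself.

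Is there anything the cells could contribute that neither blank covers? Strong pyridine may release reductants that act on the added hemin. That needs cells and hemin together, so both controls would miss it, and I would worry if the aim were to measure the fraction reduced during incubation. But this run measures the total. Reductants change heme's oxidation state without making more of it, and dithionite takes every sample to the fully ferrous form before I read it. The final peak should be the same however much reduction happened in the extractant.

I see no reason to weaken the pyridine or shorten the exposure. I'd go ahead with the extraction as planned and read the corrected 557 nm signal as total cell-associated heme at two hours.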